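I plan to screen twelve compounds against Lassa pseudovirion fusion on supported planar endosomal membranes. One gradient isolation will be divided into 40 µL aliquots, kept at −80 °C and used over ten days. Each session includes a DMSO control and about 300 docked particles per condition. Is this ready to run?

Best answer: Not yet, because you're assuming that stored material works like fresh. Temperature extremes can destroy a fragile activity while leaving the ingredients behind. Digests of the milk protein lactoferrin, for instance, can lose much of their antibacterial potency when heated, possibly through unfolding or aggregation. Your fragile activity is fusion, and losing it would make every compound look like a blocker, with the DMSO control failing too.

Frozen endosomes can give irregular membranes that dock particles normally but won't fuse with them. Keep yours at 4 °C, where they last up to two weeks and lose only about 25% of their fusion permissiveness. Check each session for a smooth membrane and control fusion, then calculate inhibition as 1 − (treated efficiency / same-day control efficiency).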